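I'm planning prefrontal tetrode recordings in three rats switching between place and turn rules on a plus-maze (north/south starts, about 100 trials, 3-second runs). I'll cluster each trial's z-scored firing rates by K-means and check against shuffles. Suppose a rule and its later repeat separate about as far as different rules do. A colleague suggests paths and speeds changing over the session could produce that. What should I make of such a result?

Let's start with the rat. Prefrontal firing reflects path and speed, so your colleague's mechanism exists. But a repeated rule requires the same routes, whereas switching between place and turn changes the route from one start. Small movement differences would have to rival a change of both route and rule. That seems unlikely without marked slowing, and we can check by matching routes and regressing out speed and lateral position.

Next, spikes reach the tetrode and are sorted. If a waveform drifts, some spikes get left behind, and we record a false rate change. This would need to affect several units appreciably, which should show in their amplitudes and isolation.

Finally, we average over three seconds, z-score and cluster. We lose timing within runs, and K-means will chop even a smooth trend into groups that beat trial shuffles. That matters because repeats lie further apart in time than neighbouring rules, so we need comparisons at matched trial gaps.

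With stable units, our likeliest reading is that returning to a rule does not restore its earlier overall firing pattern, with movement contributing only partly. We would attribute new states to rule switching only if activity steps at the switches beyond the trend with time. A smaller, stable rule signal could still coexist.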